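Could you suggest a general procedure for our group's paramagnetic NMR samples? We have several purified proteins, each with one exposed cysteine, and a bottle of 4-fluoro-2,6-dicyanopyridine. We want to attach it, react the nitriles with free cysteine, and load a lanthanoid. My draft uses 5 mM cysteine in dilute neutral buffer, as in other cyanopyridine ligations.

Change the cysteine step to include both **0.5 M cysteine and 300 mM NaCl**. Those other ligations greatly overpredict the rate here. Your draft will probably leave both nitriles untouched overnight, and with salt alone you should expect only one to react.

1. Reduce each protein and remove the reductant. Treat 50 µM protein with 250 µM reagent overnight at 25 °C and pH 7.5.
2. Exchange into 50 mM Tris-HCl containing 300 mM NaCl.
3. Keeping those buffer concentrations, incubate 50 µM conjugate with 0.5 M cysteine and 10 mM TCEP, adjusted to pH 7.5, for 30 minutes at 25 °C.
4. Confirm a total mass gain of 335 Da. If you find 127 or 231 Da, recheck salt and cysteine first.
5. Only then switch to low-salt buffer. Add 6850 M⁻¹ cm⁻¹ per tag to the extinction coefficient at 280 nm, and load about 0.6 equivalents of lanthanoid.

Evidence for the size of the salt effect is limited, so follow the mass over time before adopting milder conditions for any protein.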